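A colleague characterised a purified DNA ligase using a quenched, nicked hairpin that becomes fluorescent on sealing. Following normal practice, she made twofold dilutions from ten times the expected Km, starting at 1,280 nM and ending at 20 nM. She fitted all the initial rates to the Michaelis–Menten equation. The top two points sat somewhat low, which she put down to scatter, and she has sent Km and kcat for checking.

Those low points may mark the beacon's limit. Its signal can be delayed at high concentration, which would drag both constants downward. Examine the raw curves for lags, since the rough boundary of 300 nM may not transfer between probes. Then fill in the series from about 10 to 225 nM and refit only unaffected wells, although this barely reaches twice Km. Do not absorb the dip with an inhibition term unless brief ligations of labelled, quencher-free substrate also yield less total product at high concentrations on a urea gel.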